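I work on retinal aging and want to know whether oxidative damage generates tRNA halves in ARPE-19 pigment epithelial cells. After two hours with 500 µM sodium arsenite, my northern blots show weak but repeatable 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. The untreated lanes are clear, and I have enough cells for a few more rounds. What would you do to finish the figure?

A figure made from these blots could credit oxidation with cleavage it did not cause. In U2OS cells, arsenite produces halves even when the antioxidant N-acetylcysteine (NAC) is present, whereas NAC prevents the response to menadione.

Build the figure around menadione. It both releases RNases from RNH1 and oxidatively inhibits RTCB, the ligase that probably mends nicked tRNA. Arsenite achieves only the release. Peroxide achieves only the inhibition, so it could give you a misleading negative.

1. Begin with the U2OS condition of 100 µM menadione for two hours, then titrate dose and time. Results elsewhere are mixed, so test whether your retinal cells follow this pattern.
2. Include vehicle, 5 mM NAC, and NAC with menadione. The induced bands should disappear with NAC.
3. Add a probe for precursor tRNA-Tyr fragments. Fragments without halves suggest that the RNases are still restrained, while weak halves without fragments suggest that RTCB is still active.
4. Reproduce the protection with a non-thiol antioxidant, as NAC can react with the drug itself.

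Name angiogenin as the responsible RNase only if a knockdown or knockout supports it.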